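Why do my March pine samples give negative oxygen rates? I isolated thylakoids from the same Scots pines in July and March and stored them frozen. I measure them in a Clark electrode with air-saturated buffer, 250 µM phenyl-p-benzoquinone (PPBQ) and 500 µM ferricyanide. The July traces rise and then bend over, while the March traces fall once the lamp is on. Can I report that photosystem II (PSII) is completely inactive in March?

Best answer: Not from these traces. Illuminated pine thylakoids consume oxygen even with both acceptors present, and they do so more strongly after cold acclimation. That uptake cuts your July signal short and can hide substantial production in March. Subtracting the dark slope cannot remove a reaction driven by light.

Remeasure both seasons without oxygen at the start:

1. Close the calibrated chamber, containing buffer and acceptors, and bubble nitrogen through a needle until it reads zero.
2. Add thylakoids in darkness. They bring oxygen with them, so keep bubbling until it reads zero again, roughly ten seconds.
3. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds.
4. Fit an early linear stretch, before evolved oxygen feeds much uptake.

Multiply the drift-corrected slope (nmol/mL/min) by volume (mL) and by 60, then divide by chlorophyll (µg), to get µmol O₂ per mg chlorophyll per hour. Report this and the one-minute yield as net values. Run matched aliquots in air too, since lower traces there indicate oxygen-dependent interference.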